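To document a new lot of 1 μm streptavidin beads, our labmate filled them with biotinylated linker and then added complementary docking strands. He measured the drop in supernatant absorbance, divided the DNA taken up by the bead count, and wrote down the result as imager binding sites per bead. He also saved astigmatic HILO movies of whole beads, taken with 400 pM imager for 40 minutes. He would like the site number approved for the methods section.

Count the individual binding events on each whole bead in those movies, and convert them to sites with a kinetic simulation. Absorbance registers DNA whether or not imagers can reach it. On linker-saturated streptavidin beads, the usable number can be in the hundreds, some three orders of magnitude under nominal capacity.

His movies should serve if the spots are separate. Assuming k_on = 10⁶ M⁻¹ s⁻¹, each site averages 0.96 visits. He should extract each bead's cloud with DBSCAN and combine detections from adjacent frames, keeping them apart when their separation exceeds the mean lateral uncertainty. Next he should simulate 40-minute recordings with varying site numbers, using his concentration and both rate constants, and find the number that reproduces each bead's tally. It should lie close to the tally divided by 0.96.

Approval should wait for stable counts from half-length movies and a second concentration, plus a quiet noncomplementary control. Only one product is known to show this gap, so he should report his own distribution, labeled as origami-equivalent accessible sites, and list the absorbance result separately as DNA uptake.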